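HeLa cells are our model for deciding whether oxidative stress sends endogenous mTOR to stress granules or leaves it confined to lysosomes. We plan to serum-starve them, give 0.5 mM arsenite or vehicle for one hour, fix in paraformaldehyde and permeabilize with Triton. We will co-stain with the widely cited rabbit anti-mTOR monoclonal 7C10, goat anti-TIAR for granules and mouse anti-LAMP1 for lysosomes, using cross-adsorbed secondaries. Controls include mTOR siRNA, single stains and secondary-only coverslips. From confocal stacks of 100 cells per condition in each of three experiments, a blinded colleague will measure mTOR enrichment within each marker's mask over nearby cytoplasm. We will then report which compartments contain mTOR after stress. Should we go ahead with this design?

Could serum starvation strip mTOR from lysosomes before the experiment begins? Lysosomal recruitment depends mainly on amino acids acting through the Rag GTPases, and serum-free medium still contains amino acids, so that pool should remain visible.

Might granules look positive just because lysosomes sit beside them? Confocal resolution is roughly 250 nanometers laterally and worse axially, so some signal will spill between masks. But arsenite granules are often a micron or more across, and LAMP1 is imaged in the same cells, so a neighboring lysosome should be recognizable. Single stains and cross-adsorbed secondaries deal with crosstalk between channels.

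What would an unstained granule mean, though? A monoclonal sees one epitope, which for 7C10 lies near the C terminus of mTOR. Granules are dense assemblies of protein and RNA, where mTOR could have different partners or a different conformation. Paraformaldehyde cross-links those neighbors in place, and Triton removes lipids without undoing the links. The epitope could therefore be exposed on lysosomes yet buried in granules, producing exactly the picture expected if mTOR never went there.

Would any control reveal that? The siRNA shows that visible signal comes from mTOR, but a hidden pool is dark both with and without knockdown. Bright lysosomes establish accessibility only on lysosomes, and blinded scoring of 300 cells would simply measure the same blind spot precisely. I cannot say that masking is more likely than not, but it is plausible enough to undermine one of the two answers this experiment is meant to distinguish.

I would add an independent means of detection before going ahead. Stain parallel coverslips with an antibody against a distant region of mTOR, validated by siRNA in arsenite-treated cells. If the antibodies disagree, or both leave granules dark, image endogenously tagged fluorescent mTOR before claiming confinement to lysosomes. With 7C10 alone, the report could say only where its epitope is detectable.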